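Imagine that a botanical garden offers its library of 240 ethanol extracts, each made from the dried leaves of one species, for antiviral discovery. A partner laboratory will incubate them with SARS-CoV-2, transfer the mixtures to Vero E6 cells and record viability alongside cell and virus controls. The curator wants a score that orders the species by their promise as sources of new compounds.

A score based on protection alone could fill the top places with species that share one known substance. Pheophorbide A forms as chlorophyll degrades, and traces can supply all of an extract's protection. A score for new activity follows from tracing how each reading arises.

**The signal lies on a scale set by the controls.** Define P = (sample − virus control) / (cell control − virus control). Measure it at five doses spanning about 2–100 µg/mL. Use virus-free wells to identify toxic doses for exclusion and to catch extracts that boost the signal themselves.

**Every extract dose is also a pigment dose.** Inject extracts at 10 mg/mL for HPLC at 650 nm, against standards of about 0.06–15 µg/mL. The pigment concentration in µg/mL, divided by 10,000, is its mass fraction m. Dose D then delivers mD. For m = 0.001 and D = 40 µg/mL, that is 40 ng/mL.

**That pigment dose has an effect to be measured.** Laboratories disagree on this effect, so assay pure compound across your leading extracts' levels. Because it is a photosensitizer, light standards and extracts alike, and add a strictly light-protected plate. If it is inactive under routine handling, P is your score. If it is active, standardize lighting should shielding lower protection, and establish its full curve, g, in three independent runs.

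**The remainder is unexplained activity.** Pigment predicts g(mD), so the score is:

E = P − g(mD).

When g nears 100%, other actives cannot show, so dilute further. When m is negligible, compare P with zero, allowing noise of around ten percentage points. Retain extracts with P above 80% and E significantly positive after correcting for multiple comparisons.

**Separation changes m.** Recalculate E after partitioning and fractionation, and use LC-MS to seek features enriched in fractions with greater excess than their neighbors.

The curator should head the list with strongly protective species whose positive E recurs in an independent run.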